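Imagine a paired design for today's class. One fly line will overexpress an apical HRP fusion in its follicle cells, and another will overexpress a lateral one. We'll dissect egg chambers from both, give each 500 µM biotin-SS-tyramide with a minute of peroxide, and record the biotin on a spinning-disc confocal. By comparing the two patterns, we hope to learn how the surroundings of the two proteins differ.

You would expect two different pictures, but under those conditions both will tend to be dominated by the same thing, the basement membrane. In this epithelium, the standard reaction puts its strongest label there, micrometres from an apical or lateral bait. The local signals you hoped to compare are much weaker. Neither a second bait nor a different microscope changes where the biotin attaches.

Why there? Perhaps surplus radicals exhaust nearby targets and drift onward. Perhaps a trace of HRP sits beside the matrix and labels it directly. The explanation remains open, but turning the reaction down helps under either one.

So here is the change to remember: use fifty times less substrate. Give the dissected chambers 30 minutes in 10 µM biotin-SS-tyramide, add hydrogen peroxide to 1 mM, and quench after a minute. Your other option is the clock. Stay at 500 µM, quench after 15 seconds, and an apical bait gives predominantly apical label.

Now verify each line separately. Set those two conditions beside one-minute reactions at 50 and 500 µM, expecting even 50 to be too high for the apical line. Add a sample without enzyme and another without substrate. If either lights up, deal with that background first. If both are dark, you still have to find out where the real label went.

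To do that, stain for bait and biotin together, and step through the entire depth with the camera below saturation. Ask whether most of the biotin is at the bait. A faint local line beside a brilliant matrix fails. Should every condition fail, weaken the reaction further or hunt for misplaced enzyme. Passing tells you that the label is in the right place, without identifying what sent it elsewhere.

Repeat this whenever you change bait or preparation, and compare your two lines only under conditions where each marks its own membrane.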